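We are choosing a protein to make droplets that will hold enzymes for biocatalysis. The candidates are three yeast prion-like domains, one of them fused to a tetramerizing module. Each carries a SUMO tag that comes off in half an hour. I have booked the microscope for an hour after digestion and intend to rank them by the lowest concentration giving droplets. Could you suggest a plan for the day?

Move the booking to the next morning. Your unfused domains may interact weakly enough to stay clear for 10–12 hours after cleavage, even where droplets will eventually form. An early ranking could discard usable candidates, and clear wells would set no limit on their thresholds.

Add protease, seal at once to prevent evaporation, and incubate at a steady temperature for at least 12 hours. Rank all three at the same elapsed time. The delay is not established for your proteins, so reimage at 24 hours and wait longer if any threshold is still dropping.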